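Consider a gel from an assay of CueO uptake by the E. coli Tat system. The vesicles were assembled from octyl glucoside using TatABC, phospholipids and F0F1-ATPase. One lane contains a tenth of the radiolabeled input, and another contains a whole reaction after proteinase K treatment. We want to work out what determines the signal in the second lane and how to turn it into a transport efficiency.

A protected molecule must be recruited, recognized and translocated. TatABC and F0F1 provide recognition and powered translocation, and they tolerate octyl glucoside. Recruitment apparently requires the glycolipid MPIase, which is poorly recovered even from active membranes. Transport therefore stays near zero until purified MPIase is restored.

Fuse in MPIase/dioleoylglycerol liposomes by freezing, thawing and sonicating three times. Donor content equals target divided by donor phospholipid share, so each additive needs 5%/0.2 = 25% for a 4:1 mixture.

Signal cleavage is a separate event and may not occur. Hence efficiency = (protected precursor + protected mature protein)/(10 × input lane).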